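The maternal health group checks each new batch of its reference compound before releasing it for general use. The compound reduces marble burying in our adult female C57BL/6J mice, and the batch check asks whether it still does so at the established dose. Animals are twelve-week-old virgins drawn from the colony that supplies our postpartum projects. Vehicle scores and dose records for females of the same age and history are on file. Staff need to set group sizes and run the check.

Run the standard test, and plan it from the records on file.

Those records would mislead if the subjects were nursing. A C57BL/6J dam with her litter covers roughly one marble in 20, whichever cage she is in, so the pups must be removed before a reduction can be seen. Drug sensitivity may differ too, because repeated low-dose citalopram can nearly eliminate burying in separated dams without affecting females that have never given birth. This check uses virgins and draws on records from virgins, so neither concern applies.

1. Calculate the number per group as about 16 × (SD / expected difference)², using the filed values. This gives roughly 80% power. If the expected difference equals the SD, use 16 mice per group.
2. Randomize mice to vehicle or the new batch, and keep the established dose and schedule. Any departure from the usual response will then be easier to attribute to the batch.
3. Place each mouse alone on 5 cm of sawdust for 30 minutes. Consistent depth and acclimation keep sessions comparable.
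4. Set out 20 marbles and leave her for 20 minutes. Have someone unaware of treatment count those at least two-thirds covered, since borderline marbles invite bias.
5. Compare the vehicle scores with the file. Nonlactating mice often bury around half the marbles, and a large departure from our usual range calls for a look at bedding and handling.
6. Measure activity and rotarod performance, because a sedated mouse also buries less.
7. Report the difference from vehicle with its confidence interval, and apply the usual release criteria.

State on the batch record that the animals were virgin females. Anyone who later takes the compound into a lactation experiment will need a baseline and dose established in dams.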